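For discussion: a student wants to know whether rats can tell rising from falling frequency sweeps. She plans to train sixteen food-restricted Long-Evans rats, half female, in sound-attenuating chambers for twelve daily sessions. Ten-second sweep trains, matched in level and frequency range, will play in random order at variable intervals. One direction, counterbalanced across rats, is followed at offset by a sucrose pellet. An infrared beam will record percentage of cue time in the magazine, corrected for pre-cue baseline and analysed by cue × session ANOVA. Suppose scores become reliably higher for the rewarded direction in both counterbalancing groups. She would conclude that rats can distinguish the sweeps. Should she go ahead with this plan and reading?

Twelve sessions has to be enough for learning without the reward losing its value. Assuming roughly fifteen to thirty rewarded trials a session, each rat gets about 200 to 350 pairings, a reasonable amount for an auditory discrimination. With standard 45 mg pellets, that is around a gram of sucrose daily against a ration of perhaps twelve to fifteen grams, so satiety is unlikely even in the smaller females. Slow learning would in any case threaten a null result more than the positive one supposed here.

The timing of the measurement also works. A rat can reach the magazine in a second or two, so ten seconds leaves room for anticipation. Because the pellet arrives at offset, neither dispenser noise nor eating that pellet can inflate the cue score. Lingering from an earlier reward should affect both cues about equally under random ordering, and variable intervals make elapsed time a poor guide. Responding near ceiling to both sounds would hide a difference rather than create one.

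One direction might be more arousing, or seem louder despite the matched level. An unlearned preference, however, would favour the same sound in both counterbalancing groups. Higher scores for whichever direction is rewarded require the animals to tell the sounds apart.

The subtler concern is that rising and falling sweeps over the same range start and end on different frequencies, so rats might attend to the pitch at onset. That would matter if she claimed they had learned direction as a general category, independent of frequency. Her conclusion is only that they can distinguish these sweeps, and it holds whichever feature they use.

She should go ahead as planned. I am confident that the stated result, in both counterbalancing groups, would support her reading with little risk of a procedural artefact.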